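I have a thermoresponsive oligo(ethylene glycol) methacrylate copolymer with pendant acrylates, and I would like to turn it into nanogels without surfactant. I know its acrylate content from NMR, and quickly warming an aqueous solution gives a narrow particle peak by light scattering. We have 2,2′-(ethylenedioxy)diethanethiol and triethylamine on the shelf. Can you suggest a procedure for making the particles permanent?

A peak like yours appears because chains lose their solubility above the cloud point and clump together. That requires no covalent bonds. Even with dithiol and amine in the water, you can get attractive particles that redissolve when cooled. The likely reason, although unmeasured, is that the collapsing chains leave those reagents behind.

I would therefore precipitate all three ingredients from one organic solution.

1. Make up the polymer at about 0.5 mg/mL in tetrahydrofuran (THF).
2. Add half a mole of dithiol per mole of acrylate from a 1 mg/mL THF stock, followed by catalytic triethylamine.
3. Without delay, feed this dropwise into three times its volume of salt-free water at 70 °C, stirring hard. THF boils at 66 °C, so use a vented flask in a fume hood.
4. Continue heating for two hours.

Record diameter and scattering intensity hot, cold and hot again. You want reversible swelling. If the signal drops to background, revisit your NMR value and adjust the dithiol and amine, since these amounts are starting points drawn from a single polymer.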